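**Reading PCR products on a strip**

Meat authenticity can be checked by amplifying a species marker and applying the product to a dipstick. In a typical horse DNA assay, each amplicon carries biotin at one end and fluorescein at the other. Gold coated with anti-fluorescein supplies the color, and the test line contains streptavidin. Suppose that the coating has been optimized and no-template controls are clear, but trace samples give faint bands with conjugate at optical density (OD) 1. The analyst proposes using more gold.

The proposal is sound. Extra detector threatens capture when the two reagents compete for a site, as when one monoclonal fills both roles. The conjugate can then occupy that site during migration and carry the target past the line. In this assay, however, the gold binds fluorescein and the membrane binds biotin. Saturating one tag leaves the other available, so a routine concentration series is appropriate.

Hold the coating, applied volume and reading time constant, and prepare conjugate at OD 1, 2, 4, 6 and 8. Test each level at least twice with a trace-positive product, a horse-free meat control and a no-template control. Use one pool of each, so that variation in amplification does not obscure the comparison. Measure both the band and the surrounding membrane, and choose the level giving the strongest band with clean controls.

Signal should generally rise until the captured amplicon is fully labeled or background becomes troublesome. The useful range is not consistent between laboratories, so confirm any gain with replicated dilutions of horse DNA.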